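Can a comparison be unfair when every sample is treated alike?

To analyse lipid A, chemists cut it from a larger bacterial surface molecule with mild acid. A treatment that works for several strains may release little from another, possibly because of differences in the attached sugars. The lipid is there, but takes stronger, longer treatment to appear.

To power protein synthesis in yeast extract, biochemists add a fuel. Fructose bisphosphate looks inferior to creatine phosphate in desalted extract, probably because helper molecules have been lost, yet can outperform it in crude extract. In both examples, a poor showing belongs to the pairing of candidate and condition.

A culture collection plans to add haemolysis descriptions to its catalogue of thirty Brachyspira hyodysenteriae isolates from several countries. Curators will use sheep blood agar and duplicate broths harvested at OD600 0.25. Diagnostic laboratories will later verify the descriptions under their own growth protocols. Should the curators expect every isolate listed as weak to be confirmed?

The catalogue would turn a ranking at one setting into a general description, although rankings can shift wherever candidates differ in their best conditions. The isolates stand where the strains and fuels stood, and harvest density replaces acid treatment or desalting. The resemblance is one of design, with no shared chemistry implied. An isolate ill suited to early sampling would be listed as weak, and a laboratory finding it strong might suspect a mislabelled vial.

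Many entries may hold, but the curators cannot count on all of them. Some isolates that are weak on agar and at 0.25 equal the strong reference at about 0.55, through an unknown mechanism. They should test every apparently weak isolate at both densities with matched strong and weak controls, beginning with any outside the main weak subclade. Only those clearly below the reference at both should be listed as weak, and those that catch up should read "strong, density dependent".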